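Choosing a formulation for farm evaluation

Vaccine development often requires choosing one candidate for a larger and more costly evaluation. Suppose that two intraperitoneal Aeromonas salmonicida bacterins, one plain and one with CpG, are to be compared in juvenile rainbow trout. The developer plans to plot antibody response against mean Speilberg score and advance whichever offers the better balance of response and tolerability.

Record pigment and abdominal fluid separately, early and late, before weighing the candidates. The Speilberg axis mostly represents adhesions. Some three weeks after injection, pigment spots are common in trout given plain bacterin, and fluid distends most of those given the CpG version, although both groups score low. The distension resolves by ten weeks. Examine fish at both times beside uninjected and buffer-injected controls, adding individual 0–3 grades for pigment and adhesions and a record of swelling and fluid. Then choose the candidate by setting antibody response against all these findings.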